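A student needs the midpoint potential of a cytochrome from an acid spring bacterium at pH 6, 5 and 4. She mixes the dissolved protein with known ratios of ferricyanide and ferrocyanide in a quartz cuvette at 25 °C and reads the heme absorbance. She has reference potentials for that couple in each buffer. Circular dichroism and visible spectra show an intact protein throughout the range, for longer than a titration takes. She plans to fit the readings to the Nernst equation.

**1. When would intact solution spectra be too little assurance for an acid series, and is this such a case?**

They are too little when the protein is adsorbed on an electrode or trapped against one. There it can be permanently inactivated at a pH it tolerates in solution, probably because the surface alters its structure. This student's protein exchanges electrons with dissolved reagents in a cuvette, and there is no electrode. Her stability checks describe the very state she is measuring, so she can use the ordinary analysis.

**2. How should she obtain each midpoint?**

She should record the fully oxidized and fully reduced absorbances at each pH, choosing a heme band near 550 nm, where the reagents barely absorb. She then measures several mixtures spanning the transition, keeping both reagents in large excess over the protein and waiting for each reading to settle. After correction for dilution, the reduced fraction is f = (A − Aox)/(Ared − Aox).

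The solution potential in millivolts is E = Eref + 59.2 log₁₀([ferricyanide]/[ferrocyanide]). Eref must be the value for that buffer, since it depends on acidity and ionic strength. She then plots E against log₁₀[(1 − f)/f]. The intercept is the midpoint potential, and the slope should be about 59 mV for a single one-electron centre.

**3. What should she check before reporting the pH dependence?**

The usual titration checks are enough. She should measure the pH of the final mixtures, look for clean isosbestic points in the heme region being analysed, and confirm that approaching a potential from the oxidized and reduced sides gives the same fraction. Replicate titrations supply the uncertainty. She can then report the three midpoints, with temperature and buffer composition, as properties of the dissolved cytochrome. She has no need to establish a separate pH limit for a surface.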